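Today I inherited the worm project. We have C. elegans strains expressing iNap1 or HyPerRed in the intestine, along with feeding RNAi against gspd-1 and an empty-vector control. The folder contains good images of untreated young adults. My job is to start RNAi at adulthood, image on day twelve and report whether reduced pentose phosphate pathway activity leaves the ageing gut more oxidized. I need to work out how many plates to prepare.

The brightness in these images will come from two things: the metabolite level and the amount of functioning sensor. Twelve days of impaired NADPH production could change both. If RNAi extinguishes the sensors faster than ageing does, I could mistake a stressed gut for one with little peroxide, even with synchronized worms and fixed exposures. The evidence is only qualitative, from flies, with no established onset or cause, so I need to check in worms.

First, I will prepare plates for days two, five, eight and twelve in every group. Sensorless worms on each RNAi food will define background, especially since gut autofluorescence increases with age. I will add an insensitive reference fluorophore if a channel is free.

Next, I will look at direction. Oxidation should lower iNap1 excited at 405 nm and raise HyPerRed. If they fade together, I will suspect the sensors.

The deciding test is a challenge in every group at every age. On permeabilized intestines, I will try 100 µM cumene hydroperoxide then 40 µM NADPH for iNap1, and 600 µM peroxide then 10 mM pyruvate for HyPerRed, adjusting as needed. An age qualifies only if all groups are visible and respond. Dark worms get tallied by group as unmeasurable.

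Bright iNap1 could also hide depletion, because its Kd is about 2 µM. Using sensor-to-reference ratios, I will calculate (Rbaseline − Rmin)/(Rmax − Rmin) and treat values near one as possible saturation. I will check pH separately.

I also need spare worms to fix on day twelve. Their 4-hydroxynonenal staining, divided by a stable reference stain in the anterior gut, will report lipid damage whatever happens to the sensors. It will not give metabolite concentrations.

Finally, I will set aside antioxidant-supplemented plates to see whether any gut deterioration can be rescued.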